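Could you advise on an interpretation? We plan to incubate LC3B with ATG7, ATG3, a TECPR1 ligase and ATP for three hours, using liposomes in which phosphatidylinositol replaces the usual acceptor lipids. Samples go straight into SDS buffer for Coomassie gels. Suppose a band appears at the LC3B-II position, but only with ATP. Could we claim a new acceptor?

Not from that lane. You would be naming a molecule by its position in a mixture that makes several forms of it. Forms that travel together get credited to whichever one was expected.

Leaf immunoblots set a similar trap. A band that vanishes with reductant looks like a disulfide-linked complex, yet can be background, probably on the abundant protein Rubisco, by an unknown mechanism. Your band's dependence on ATP could be equally misleading, and you might announce an acceptor with no lipid attached to anything.

ATG7 uses ATP to make soluble AMPylated LC3B, which can run with LC3B-II. Omitting ATP removes both, so add controls lacking ATG3 or liposomes. Before adding SDS, spin at about 180,000 × g for 30 minutes, bring pellet and supernatant to the same volume, and load equal amounts. Pursue the new acceptor only if a fast band appears in the pellet and requires ATP, ATG3 and liposomes.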